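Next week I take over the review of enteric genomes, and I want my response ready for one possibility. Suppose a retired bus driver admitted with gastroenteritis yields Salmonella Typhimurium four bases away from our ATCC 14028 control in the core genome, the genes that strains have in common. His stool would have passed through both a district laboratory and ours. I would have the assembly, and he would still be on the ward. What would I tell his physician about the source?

Four bases would not rule out our control, since ATCC 14028 stocks differ among themselves by up to about 15. Yet even zero would not convict it. In this lineage, isolates from people with no known laboratory connection often match stocks exactly.

My priority is fresh stool, cultured somewhere that does not keep the strain. Another run of our isolate would preserve any original contamination.

I will also ask both laboratories whether they hold the strain and handled it with his specimen, and ask him about food, animals, laboratories and biological waste. After removing contaminating DNA, I will compare genes of 300 base pairs and upwards with the reference. An engineered transposon would point to a laboratory. A new natural plasmid or prophage would only tilt me towards outside origin. Most likely I will find neither and learn nothing.

Sequence-confirmed regrowth means he carries it, and I pursue every exposure. No regrowth with concurrent handling means a contamination audit. Otherwise the source stays open, as he could have stopped shedding.

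I will tell his physician "provisional case, source unresolved" and request the stool.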